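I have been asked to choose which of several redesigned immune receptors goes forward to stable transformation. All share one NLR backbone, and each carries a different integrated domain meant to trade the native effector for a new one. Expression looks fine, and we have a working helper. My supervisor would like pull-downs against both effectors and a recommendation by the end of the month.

My first instinct is to reject anything that still pulls down the native effector. But these candidates share a backbone, and if that backbone holds the effector, I would reject every one, including those that work.

So my first cloning job is the backbone closed up without any integrated domain. I will include it and the wild type in the opening round, testing both effectors throughout. Pilot blots will help me even out expression, though diluting an abundant effector cannot tell me where it attaches.

I will rank candidates by helper-dependent cell death, looking for a response to the new effector and none to the native one. Leaving out the effector will expose autoactivity, in which case I can try another helper allele.

For the finalists, I want calorimetry on the purified domains. A native-effector band will not disqualify a candidate if the empty backbone also gives it and both binding and activation are undetectable. Such association is documented for very few receptors, and even my control cannot exclude a weak contribution from the inserted domain.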